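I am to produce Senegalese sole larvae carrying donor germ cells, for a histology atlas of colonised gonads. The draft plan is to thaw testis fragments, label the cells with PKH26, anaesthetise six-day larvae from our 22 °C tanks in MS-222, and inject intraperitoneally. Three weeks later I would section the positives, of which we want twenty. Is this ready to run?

The age bothers me. It looks chosen to make the host as immunologically immature as possible, as though nothing else changed with development. But a graft also needs somewhere ready to receive it. If the destination is receptive only briefly, going ever earlier eventually makes things worse.

My destination is the larval gonad. I can't be sure that a brief receptive period is the explanation, but six-day sole are poor recipients, with about one in ten positive at best. About a fifth also die in the next week, injected or not. I'd run short of specimens and probably blame the thaw.

So the plan needs one change: I'll inject when metamorphosis is just beginning, around day 10 at our temperature, when about a quarter become positive. I'll check larvae daily from day 8 and pick those near 5.2 mm, even if an eye has started to move. Twenty positives means about 75 survivors, so I'll inject 120. I mustn't let the session slide to day 16, when incorporation is poor again.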